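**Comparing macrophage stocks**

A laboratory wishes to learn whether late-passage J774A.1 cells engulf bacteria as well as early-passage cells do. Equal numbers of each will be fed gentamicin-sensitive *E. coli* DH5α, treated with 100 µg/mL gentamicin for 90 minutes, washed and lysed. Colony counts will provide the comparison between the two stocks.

Such counts mislead when bacteria surviving outside cells rival the number within. *Bordetella bronchiseptica* S798 poses that risk: recovery is around 0.01%, and a 30-minute kill apparently demands about 1 mg/mL, though the evidence is informal. Its dose should therefore be titrated beforehand.

Here the organism is sensitive *E. coli*, and 90 minutes at the ordinary concentration is ample to kill the extracellular population. Follow the protocol as written, divide recovered bacteria by the number added, and compare the two stocks directly.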